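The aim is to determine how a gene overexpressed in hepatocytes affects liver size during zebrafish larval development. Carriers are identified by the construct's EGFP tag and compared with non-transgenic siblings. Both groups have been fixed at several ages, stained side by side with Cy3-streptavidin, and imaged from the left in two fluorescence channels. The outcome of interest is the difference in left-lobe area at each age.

Using one stain does not ensure comparable areas. Streptavidin binds endogenous biotin, and affected livers alone may stop staining, as occurs between days 5 and 7 with UHRF1 overexpression. Cy3 tracing would then overstate shrinkage, while discarding unstained larvae could remove every older carrier.

Images from each age will first be inspected for EGFP-positive liver without Cy3. If staining is complete in all groups at all ages, Cy3 will serve throughout.

Otherwise, carrier lobes will be outlined independently in both channels at an age when both signals are present, excluding gut and yolk. Each larva yields d = ln(EGFP area / Cy3 area). If d is unrelated to size and the confidence interval of exp(mean d) lies near one relative to the effect sought, carriers will be measured by EGFP and siblings by Cy3 at every age. Disagreement will require sections or an independent reporter in both groups.

Only one model supports this substitution, and later agreement is assumed, so some older livers will be examined anatomically. The report will give projected areas, each group's label, and staining loss as its own phenotype.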